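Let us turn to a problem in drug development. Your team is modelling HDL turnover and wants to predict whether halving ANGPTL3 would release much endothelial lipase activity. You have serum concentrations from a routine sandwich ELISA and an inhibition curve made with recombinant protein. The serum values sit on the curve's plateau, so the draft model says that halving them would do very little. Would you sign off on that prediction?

You should wait, because those concentrations describe different things. The curve used mostly active trimers, whereas serum appears to contain mostly inactive monomers, which your ELISA also counts. Trimer levels could be less than half your readings and lie below the plateau.

Remeasure with one monoclonal as both capture and detector, so a captured monomer has nowhere to bind the label. Check on size-fractionated serum that spiked trimer raises the early peak and spiked monomeric mutant barely registers. Model those trimer concentrations, remembering that even they are not validated predictors of percentage inhibition in vivo.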